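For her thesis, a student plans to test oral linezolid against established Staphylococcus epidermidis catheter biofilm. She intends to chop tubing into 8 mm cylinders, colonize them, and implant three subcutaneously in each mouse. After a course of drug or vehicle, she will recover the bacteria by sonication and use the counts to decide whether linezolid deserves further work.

**1. What might a quick reading of similar counts get wrong?**

It might label an active drug ineffective. The cylinders have no circulation through them and become stoppered with tissue and immune cells. This probably limits drug entry, so protected bacteria from the interior can dominate the final count.

**2. What should she change, and when?**

Before inoculation, she should cut each cylinder lengthwise to expose the whole lumen. At implantation, she should lay that open face downward in direct contact with tissue, keeping the three pieces apart. Both groups get the same preparation. Dosing begins once untreated counts have plateaued. Her effect estimate is the vehicle mean minus the linezolid mean, using each mouse's average log10 CFU as one observation.

**3. What would remain uncertain?**

A reduction would not establish that linezolid clears an enclosed device. Nor is it certain that this particular drug needs the modification, since supporting evidence is sparse and some agents may enter plugged tubes adequately. She can find out by running both shapes in a small preliminary experiment.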